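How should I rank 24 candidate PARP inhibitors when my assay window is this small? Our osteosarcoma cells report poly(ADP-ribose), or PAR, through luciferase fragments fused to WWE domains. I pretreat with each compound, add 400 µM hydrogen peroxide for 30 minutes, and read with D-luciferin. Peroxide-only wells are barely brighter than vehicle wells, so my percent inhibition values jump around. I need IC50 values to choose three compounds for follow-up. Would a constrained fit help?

Lower the peroxide before fitting anything. These reporters respond from roughly 12.5 to 50 µM at 30 minutes. Higher doses suppress luminescence, so 400 µM has probably erased your window.

Titrate twofold from about 3 to 200 µM, since the ceiling may differ in your cells. Then repeat the inhibitor curves at a dose on the rising slope, perhaps 25 µM.

Include matched cells carrying the nonbinding WWE mutation R163A, normalizing each line to its own vehicle. When a compound dims both lines, score that as readout interference and withhold its IC50.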